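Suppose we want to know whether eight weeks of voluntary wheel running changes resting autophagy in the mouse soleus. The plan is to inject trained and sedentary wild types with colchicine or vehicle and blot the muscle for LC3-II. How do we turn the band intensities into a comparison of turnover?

An LC3-II band reflects the balance of production and clearance. Colchicine restricts clearance, so the surplus estimates turnover:

Flux = LC3-II with colchicine − LC3-II with vehicle.

If neither group develops a surplus, both estimates approach zero, whatever training did. The comparison therefore requires a demonstrated rise in controls. Fed mouse muscle usually provides one, but laboratories differ in what they find.

It follows that you should first test fed, sedentary mice with 0.4 mg/kg colchicine or vehicle, intraperitoneally, once daily for two days. Blot with a loading control and an LC3-II-positive lysate. A clear surplus means the whole study can stay fed.

Without one, examine the blot, dosing, sensitivity and group size. More colchicine is unsafe, since 0.6 mg/kg can kill. If everything is sound, report resting flux as unresolved and increase production by fasting during treatment. That works in the tibialis anterior of males aged four to five months, so pilot it for the soleus, with ethical approval, water, monitoring and humane endpoints. Give each fasted group its own vehicle controls, and call the difference induced flux.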